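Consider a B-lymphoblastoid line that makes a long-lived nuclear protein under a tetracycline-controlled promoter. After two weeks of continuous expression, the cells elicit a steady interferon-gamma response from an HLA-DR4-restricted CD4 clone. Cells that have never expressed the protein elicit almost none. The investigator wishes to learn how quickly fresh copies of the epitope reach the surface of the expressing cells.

Most people would switch the gene on and time recognition, but waiting for protein to accumulate can add days. Instead, strip cells that already present. Although considered resistant to brief acid washes, class II epitopes can become undetectable after 20 minutes on ice in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1. Neutralise, wash and reculture, fixing samples immediately and over several days. Divide their background-subtracted recognition by that of unstripped cells. Because few epitopes have been tested, confirm that the cells survive and that recognition starts near zero.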